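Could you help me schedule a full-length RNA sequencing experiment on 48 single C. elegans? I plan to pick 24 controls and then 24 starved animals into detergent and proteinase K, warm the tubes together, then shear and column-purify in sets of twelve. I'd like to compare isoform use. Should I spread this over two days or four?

Before counting days, look at how long each sample spends opened but not yet stabilised. Material keeps changing through such a wait, so position in a queue can become an apparent biological difference. Crystallographers meet this when a freshly isolated paired protein drifts back into a mixture in the fridge, and its age decides whether it crystallises.

Your RNA would be breaking down during lysis, probably through nucleases. Long isoforms would be undercounted throughout, and I suspect more so in the controls, which wait longest. Equal timing would still leave everything damaged.

The detergent and proteinase K incubation degrades worm RNA without reducing yield, and shearing and columns don't undo it. Bead milling intact worms recovers roughly as much in essentially intact form, so build your schedule around that.

Pick small batches containing both groups into individual tubes holding a steel bead and 350 µL of guanidine-based RLT with 1% beta-mercaptoethanol. Mill immediately, starting with two 2-minute runs at 20–30 Hz. Spin for 3 minutes and freeze the supernatants at −80 °C. You can then purify over either two days or four, balancing the groups and including a 30-worm pool to check integrity.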